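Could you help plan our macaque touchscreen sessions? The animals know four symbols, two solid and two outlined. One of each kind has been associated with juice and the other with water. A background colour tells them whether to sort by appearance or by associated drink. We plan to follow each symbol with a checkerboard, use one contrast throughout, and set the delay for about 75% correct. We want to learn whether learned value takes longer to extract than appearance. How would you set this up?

Measure how well each monkey detects each symbol, and equalise that before comparing the rules. The checkerboard may erase outlines more readily than solids. A monkey rewarded for correct answers could then learn to choose "outlined" whenever the screen seems empty. This helps only the appearance rule, and a 75% average would conceal it.

First, train a present/absent response. Use your checkerboard, jitter its position, and omit the symbol on half the trials. Mix all symbols across onset delays running from chance to ceiling.

Second, compute d′ = z(hit rate) − z(false-alarm rate) by animal, symbol and delay, with the same blanks serving all symbols. Bootstrap the uncertainty. Concentrate on middle delays, where differences can show, and ask whether the weakest symbols lead to the same button under either rule.

Third, thicken weak outlines, lower the contrast of strong symbols, or try another mask. Replacing symbols also works but means retraining. Retest after each change. The remaining bonus is (c − 0.5)(b − a)/2, where a and b are the chances of seeing the two equally frequent categories and c is the share of guesses given to the first. Assume the worst case, in which every guess goes to the fainter category. A visibility gap of 0.2 is then worth five percentage points, too much if you expect an effect of that size.

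Fourth, freeze each symbol's settings across rules and choose shared delays that keep both off floor and ceiling. Keep some detection blocks and tabulate errors by symbol.

Finally, fit each animal's accuracy as s + (1 − s)g, where s = 1 − exp(−(delay/α)^β) and g is the chance of guessing that symbol's correct button under that rule. Use a common β and a separate curve for seeing absence on blanks. Compare symbol-specific α values, shared across rules, with rule-specific ones by AICc. A win for symbols means the gap need not indicate slower value processing.

Support for this reasoning is slight and comes from humans, so rely on your own detection checks. Matching cannot equate the features the rules need, and U-shaped masking calls for a different curve.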